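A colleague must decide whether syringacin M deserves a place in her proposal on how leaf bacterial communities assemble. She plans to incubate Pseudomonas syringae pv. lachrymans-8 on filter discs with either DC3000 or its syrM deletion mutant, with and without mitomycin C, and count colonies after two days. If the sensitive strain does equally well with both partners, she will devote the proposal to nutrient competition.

This plan risks dropping the bacteriocin on a false negative. Syringacin M does suppress lachrymans-8 when the mixed culture is dried and regrown. Ordinary undried discs show no such effect, and mitomycin C can boost the transcript without exposing it.

Her two mixtures are the right ones, and she should add a dried set of each. After 16 hours at 28°C, discs carrying the 1:1 mixtures should come off the agar for 4 hours at room temperature in a closed vessel with saturated MgCl₂, giving 32.5% humidity. These and the undried controls then go onto fresh plates until hour 48. Producer numbers will drop around a hundredfold on drying, so she should establish that wild type and mutant recover comparably. The informative comparison is between target counts in the two mixtures under the same treatment, and she should expect partial suppression.

A positive result would justify studying attached leaves, where the effect remains unsettled. She should add drying and regrowth before choosing the proposal's direction.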